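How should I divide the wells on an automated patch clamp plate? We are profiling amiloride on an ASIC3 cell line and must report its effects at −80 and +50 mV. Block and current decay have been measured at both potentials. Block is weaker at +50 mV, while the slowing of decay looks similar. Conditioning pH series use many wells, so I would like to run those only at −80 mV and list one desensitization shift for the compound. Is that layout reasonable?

Reserve wells for a conditioning series at +50 mV too. A single entry could overstate the shift there about fivefold. Amiloride's effect on steady-state desensitization fades as pore block weakens, possibly because drug in the pore hinders desensitization. Slowed decay survives depolarization, so it cannot stand in for this measurement.

Put four groups on each plate: control and amiloride at each potential, all with matching calcium and internal solution. From pH 8, condition for 20 seconds and test at pH 6, with drug present only during conditioning. Use a few wells to check longer exposures.

At +50 mV, expect only about 0.1 pH units with 1 mM drug. Space solutions 0.05–0.1 units apart near the control midpoint, retaining some acidic points. Fit normalized responses to 1/[1 + 10^(n(pH50 − pH))] with n free, and report control-minus-drug midpoints for each voltage.

An extracellular mutant line would not replace these wells. Such a mutation can erase the shift by disturbing gating, wherever the drug binds.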